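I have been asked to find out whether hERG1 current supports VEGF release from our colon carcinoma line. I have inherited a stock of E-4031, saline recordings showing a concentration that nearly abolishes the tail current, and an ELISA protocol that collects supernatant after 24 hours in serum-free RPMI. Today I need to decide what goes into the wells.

Those recordings only establish block in saline. Medium can weaken a blocker within minutes, even without serum, so copying the dose risks a false negative. I'll prepare concentrations up to several tens of times higher in fresh saline, in RPMI warmed for 15 minutes, and in RPMI kept on cells for 24 hours. On clamped cells, with drug-free medium as a control, I'll calculate percentage block as 100 × (1 − tail with drug / tail without). My wells must include a dose that still blocks strongly at 24 hours, which may be the original one. Otherwise, unchanged VEGF is inconclusive.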